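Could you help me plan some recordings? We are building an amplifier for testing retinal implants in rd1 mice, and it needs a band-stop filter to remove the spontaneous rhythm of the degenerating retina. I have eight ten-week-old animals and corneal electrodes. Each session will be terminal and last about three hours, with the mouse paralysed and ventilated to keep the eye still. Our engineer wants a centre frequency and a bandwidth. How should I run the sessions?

Most people would reach for urethane, because it lasts for hours. However, it slows the rd1 rhythm to about 7-8 Hz and narrows the peak to roughly 1 Hz, so your filter would be too low and too narrow. Use intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg), with top-ups scheduled beforehand in unparalysed mice and continuous heart rate monitoring. Even with paralysis and ventilation, expect a 10-15 Hz peak about 5 Hz wide, matching isolated retina in frequency. The evidence comes from few animals, none awake, so keep the filter tunable.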